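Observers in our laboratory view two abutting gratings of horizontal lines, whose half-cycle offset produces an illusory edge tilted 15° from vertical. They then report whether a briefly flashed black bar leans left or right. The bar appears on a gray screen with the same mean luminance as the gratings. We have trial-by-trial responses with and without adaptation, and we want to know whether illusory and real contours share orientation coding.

Write the orientation that looks vertical as b = v + c + T·g. Here v is personal bias, c is bias from the test background, T is transfer, and g describes how it weakens as adaptor and test backgrounds diverge. Subtracting an unadapted baseline on the same background leaves T·g. Switching from lines to gray lowers g even at equal luminance, so a null cannot establish that T is zero. Dividing by a within-class aftereffect leaves that penalty in the numerator.

To keep g high, draw the bar over unbroken horizontal lines, midway between the inducer positions, copying their width, spacing, luminance, field and aperture.

For comparison, add gray, lines stopping short of the bar with jittered ends, and jittered short vertical lines. Equate mean luminance throughout, and total length between the short-line displays. Counterbalance blocks, fit P(right) = 1/(1 + exp(−a(x − b))) against tilt x, and compare shifts in b within observers. Check a for poorer discrimination, and include bar-to-bar adaptation as a reference.

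The factor g is only descriptive and the evidence is limited, so let these comparisons establish its importance.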